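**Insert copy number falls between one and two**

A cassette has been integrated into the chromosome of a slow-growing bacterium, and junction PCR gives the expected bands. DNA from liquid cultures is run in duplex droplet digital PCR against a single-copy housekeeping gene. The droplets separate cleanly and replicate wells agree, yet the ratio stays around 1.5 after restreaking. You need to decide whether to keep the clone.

**Likely cause:** Check where both loci lie. Partly replicated chromosomes carry extra copies of sequences near the origin, so one insert there can read 1.3–1.7 against a terminus gene. A doubling time of nearly two days does not prevent this, because replication may be slow too.

**Remedy:**

1. Choose a single-copy reference within about 10 kb of the insert, outside the homology arms and absent from the vector.
2. Duplex it with the insert assay. Calculate λ = −ln(negative droplets/total droplets) for each channel, and report λ_insert/λ_neighbor.
3. In replicate wild-type cultures at the same growth stage, measure the native insertion site against that neighbor. This is your single-copy baseline, provisionally 1.0–1.2.
4. Measure neighbor/housekeeping gene in both strains to see the positional bias directly.

An insert ratio at baseline, with similar bias in both strains, supports one copy. If it stays above baseline, test for vector backbone and extra insertions. Confirm the structure by whole-locus PCR or sequencing.

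**Caution:** Older cultures may still be biased. These ranges rest on one species, so let your controls set the cutoff.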